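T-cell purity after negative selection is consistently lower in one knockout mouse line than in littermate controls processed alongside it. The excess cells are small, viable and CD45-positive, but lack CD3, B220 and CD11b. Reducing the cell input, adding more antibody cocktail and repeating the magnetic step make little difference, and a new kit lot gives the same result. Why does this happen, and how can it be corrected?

The knockout most likely has an expanded population that the cocktail doesn't recognise. Negative selection removes only cells carrying its target markers, which explains why more antibody, lower input, another magnet pass and a new lot all fail.

If this is spleen, I'd check first for immature NK cells or other innate lymphoid cells, which fit the small size and staining. Many kits remove NK cells through CD49b, CD11b and B220, and immature ones can lack all three. They can accumulate with CD47 deficiency, though your line may differ. Next are early erythroid or other progenitors from extramedullary haematopoiesis. These can retain CD45 while expressing too little Ter119 to be depleted, and they survive red cell lysis. Enlarged spleens would support this without excluding NK cells. The third possibility is T-lineage cells with little surface CD3, particularly if the gene affects receptor assembly or trafficking.

To distinguish them, stain the input and purified fractions from both genotypes for CD45, CD3, CD90, CD4, CD8, NK1.1, CD122, CD71, Ter119, c-Kit, NKp46 and CD127, with a viability dye. Among the CD3-negative cells, NK1.1 with CD122 suggests NK cells (use NKp46 with CD122 in strains such as BALB/c), high CD71 suggests erythroid precursors, c-Kit without lineage markers suggests progenitors, and NKp46 or CD127 suggests innate lymphocytes. CD90 with CD4 or CD8 should prompt intracellular staining for CD3 and TCR beta. Compare the result with the kit's targets, asking the manufacturer if necessary.

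Then add a biotinylated antibody against the contaminant during the cocktail step, provided the kit uses streptavidin or anti-biotin beads. Use anti-CD71 or anti-c-Kit for precursors, or try anti-NK1.1 or anti-NKp46 for NK-like cells. Anti-NK1.1 also removes NKT cells, and both miss the earliest NK precursors. Titrate from roughly 0.1 to 1 µg per ten million cells, treat both genotypes identically, and check purity and recovery, since anti-CD71 can also remove activated T cells.

If that fails, sort by flow or use CD4 and CD8 positive selection, as CD90 beads also capture innate lymphoid cells. Starting from lymph nodes largely avoids splenic progenitors while keeping the T cells untouched, but NK cells can still carry over. Revisit any bulk RNA, protein, proliferation or cytokine comparisons from these preps, because unequal purity alone can look like a knockout phenotype. NK cells can also divide in anti-CD3/CD28 cultures, so read dye dilution within NK1.1-negative CD4+ and CD8+ cells.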